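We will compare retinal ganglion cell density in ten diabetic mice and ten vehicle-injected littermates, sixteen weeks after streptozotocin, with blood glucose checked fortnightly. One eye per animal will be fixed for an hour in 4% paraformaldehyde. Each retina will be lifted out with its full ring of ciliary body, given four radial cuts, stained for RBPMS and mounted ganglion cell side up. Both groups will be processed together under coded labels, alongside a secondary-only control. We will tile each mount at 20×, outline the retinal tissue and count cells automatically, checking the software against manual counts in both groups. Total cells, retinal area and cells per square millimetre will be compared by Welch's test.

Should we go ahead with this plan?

My first question was whether the ciliary body would do anything besides provide a handle and keep the far periphery intact. As a continuous ring it could cup the retina, but four radial cuts divide it and should let the petals lie flat. It could also add area and stray fluorescence, but you are outlining the retinal tissue itself, so it stays out of the measurement. Keeping it probably helps, because peripheral retina is sparse in ganglion cells and uneven trimming would alter the average density.

Fixation and mounting can shrink or stretch tissue, and diabetic retinas might respond differently. That would be troubling if density were your only outcome, but total cells and area will show whether a difference comes from the count or the denominator. An hour in paraformaldehyde is reasonable for RBPMS. Diabetes could also dim the staining or raise background through leaky vessels, causing the software to perform unequally. Joint processing, the secondary-only control and manual checks in both groups address this about as well as is practical, although the endpoint remains RBPMS-positive cells.

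Streptozotocin can fail to produce lasting diabetes, which your fortnightly glucose readings will reveal. It also has toxicity beyond the pancreas, but that is a general limit of the model and does not undermine the comparison you describe. One eye per mouse keeps the observations independent, and Welch's test accommodates greater variability in the diabetic group. I am less sure that there will be much loss at sixteen weeks, and ten animals per group could miss a few percent, so a nonsignificant result would not establish that every cell survived.

I would go ahead with the plan as written. The likely sources of a misleading difference are already covered, and I see nothing that justifies extra animals or processing.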